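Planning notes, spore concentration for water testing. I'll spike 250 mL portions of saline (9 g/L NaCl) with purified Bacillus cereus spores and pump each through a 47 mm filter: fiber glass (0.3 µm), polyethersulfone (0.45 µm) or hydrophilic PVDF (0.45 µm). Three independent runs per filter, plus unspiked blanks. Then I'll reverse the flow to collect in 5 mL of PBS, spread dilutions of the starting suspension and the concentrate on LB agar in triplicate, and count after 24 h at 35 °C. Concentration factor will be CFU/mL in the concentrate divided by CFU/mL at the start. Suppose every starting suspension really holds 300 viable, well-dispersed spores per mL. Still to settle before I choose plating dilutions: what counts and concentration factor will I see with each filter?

I'll start with the ceiling. Each 250 mL portion holds 75,000 spores, so complete recovery in 5 mL would give 15,000 CFU/mL, a factor of 50. Spores are around a micrometre across, so all three filters should retain nearly all of them.

But ordinary membrane counting only needs organisms to be caught, since they grow where they land. Backwashing also needs them to let go, which works best for non-adhesive particles on a smooth surface. B. cereus spores have a hydrophobic exosporium and appendages that make them notably sticky, and saline and PBS screen the charge repulsion that would help release them. There is no surfactant, and 5 mL over roughly 14 square centimetres is a layer under 4 mm deep, so this is a small rinse. I'd expect losses of tens of percent or more, enough to change the plating.

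The materials should differ too. Glass fiber can trap spores within its depth, while the two polymer membranes hold them mainly near the surface. However, release also depends on surface chemistry, pore asymmetry and how evenly the reverse flow spreads, so I can't reliably rank them from their pore ratings.

I'd expect about 300 CFU/mL at the start, but a filter-dependent concentration factor well below 50, and only a pilot can supply each value. As a rough planning range, 10 to 70% recovery gives 1,500 to 10,500 CFU/mL, or factors of 5 to 35. I'd plate the starting suspension undiluted, getting about 30 colonies from 100 µL or 60 from 200 µL. For every concentrate, I'd plate 100 µL both undiluted and at 1:10, expecting roughly 150 to 1,050 and 15 to 105 colonies respectively. I'd also measure the recovered volume and culture the filtrate and a Tween extract of the used filter to locate the missing spores.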